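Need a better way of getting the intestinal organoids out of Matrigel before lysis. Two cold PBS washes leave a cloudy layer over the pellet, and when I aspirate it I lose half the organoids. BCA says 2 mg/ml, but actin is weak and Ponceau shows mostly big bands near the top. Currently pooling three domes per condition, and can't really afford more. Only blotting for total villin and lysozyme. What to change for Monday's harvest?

Switch to Corning Cell Recovery Solution on Monday. The cloudy layer is leftover Matrigel, which traps organoids, inflates your BCA and gives those big bands. Three domes should be enough.

Precoat tips and tubes with 1% BSA to limit sticking. Break up the pooled domes in 1 to 1.5 ml of ice-cold solution and leave on ice for 30 to 60 minutes, inverting occasionally. Spin at 300 g for five minutes at 4°C. If haze remains, keep that layer and repeat with fresh solution. Cold PBS with 5 mM EDTA is a reasonable substitute.

Wash twice in cold, BSA-free PBS, removing supernatant by pipette, then lyse in 40 to 50 µl of RIPA with protease inhibitors. Load 10 to 15 µg, and expect a lower BCA reading but stronger actin.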